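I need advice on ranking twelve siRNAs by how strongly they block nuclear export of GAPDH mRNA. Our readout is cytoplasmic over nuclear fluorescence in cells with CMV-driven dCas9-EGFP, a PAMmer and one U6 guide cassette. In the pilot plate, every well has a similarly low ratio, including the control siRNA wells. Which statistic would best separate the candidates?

Hold off on ranking, because even your controls look export-blocked. You probably have too little guide to load that much dCas9, and no statistic can recover missing labeling. Put three to six full promoter-spacer-scaffold-terminator cassettes on one plasmid and, if feasible, reduce dCas9 with an inducible promoter. Keep the PAMmer. The best count is unsettled, so check in control cells that the background-subtracted ratio rises with cassette number and exceeds a copy-matched non-targeting guide. Then repeat the plate and rank each siRNA by its drop from the control ratio.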